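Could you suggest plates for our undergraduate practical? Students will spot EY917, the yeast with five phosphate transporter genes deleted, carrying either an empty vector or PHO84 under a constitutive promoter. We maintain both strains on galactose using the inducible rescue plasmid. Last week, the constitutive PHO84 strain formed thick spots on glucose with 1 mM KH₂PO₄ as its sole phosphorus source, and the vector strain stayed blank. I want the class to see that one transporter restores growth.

Most people would start with phosphate-only plates, and that is right for your class. Such plates can miss a transporter too weak to feed the cell unaided, which is when a parallel set with 1 mM glycerol-3-phosphate helps. Your construct already gives thick spots on phosphate alone, so keep last week's recipe and leave galactose out. Have students wash the cells, starve them of phosphorus for four hours, adjust to an OD₆₀₀ of 0.5 and spot 5 µL of tenfold dilutions. Put both strains and a wild type carrying empty vector on each plate, and incubate at 28°C.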